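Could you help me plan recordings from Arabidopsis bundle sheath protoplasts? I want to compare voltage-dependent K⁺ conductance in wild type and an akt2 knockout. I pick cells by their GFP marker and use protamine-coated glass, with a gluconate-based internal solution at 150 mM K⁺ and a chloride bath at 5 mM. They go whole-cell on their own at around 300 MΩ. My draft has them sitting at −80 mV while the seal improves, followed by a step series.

Replace that −80 mV with a command of 0 mV, and have it set before the pipette meets the cell. Your protoplasts break in without a gigaseal, and parking such cells at negative voltages often causes inward current to build until you lose them. At zero, it usually subsides to a steady level within ten minutes. Open K⁺ channels are a price worth paying for that.

**At the rig.** Wait for the steady level, and distrust any cell whose inward current keeps climbing. Use small test steps to assess access and input resistance, since even a leaky cell looks quiet near zero. Then run one-second commands from +120 down to −160 mV, 20 mV apart, ending each with a 30 ms ramp from +70 to −70 mV. The cells cope with negative pulses this short. Give them 20–30 seconds back at 0 mV after every sweep.

**At the computer.** Leave out standard leak subtraction. Most of the AKT2-like conductance can already be on at the hold, so you would be subtracting part of the genotype difference. Work out your junction potential and correct the step voltages, expecting a shift of roughly −23 mV. Verify that the ramps give straight current–voltage lines, divide their slopes by membrane area, and fit cell by cell:

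G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]).

V is the corrected voltage, G_b is background plus leak, G_max is the plateau, z is gating charge, V½ is half-activation, and RT/F is about 25 mV. Compare G_max − G_b between genotypes.

**For selectivity.** Find where the ramp currents cross, then raise external K⁺ and look for a positive shift. The crossing may sit some 50 mV above E_K and move much less than Nernst predicts, indicating a mixed current.

The holding advice is one lab's experience, without survival counts. If you need a negative hold, first compare drift and cell loss on spare protoplasts.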